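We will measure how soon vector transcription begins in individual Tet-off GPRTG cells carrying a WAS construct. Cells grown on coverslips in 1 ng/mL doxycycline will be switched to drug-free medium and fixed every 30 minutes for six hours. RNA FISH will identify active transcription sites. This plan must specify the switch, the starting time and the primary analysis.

Induction and analysis will follow standard practice. Rinsing out doxycycline is a concern when this producer pool supplies days of harvests from cell stacks, where it lowers cumulative infectious yield and makes it less consistent. Our cells will all be fixed within six hours, and no vector will be collected. We need a sharp start, which lingering drug could blur.

We will therefore rinse every coverslip identically with warm drug-free medium, define time zero as the final refill, and plot the fraction of nuclei with active sites against time for each independent culture.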